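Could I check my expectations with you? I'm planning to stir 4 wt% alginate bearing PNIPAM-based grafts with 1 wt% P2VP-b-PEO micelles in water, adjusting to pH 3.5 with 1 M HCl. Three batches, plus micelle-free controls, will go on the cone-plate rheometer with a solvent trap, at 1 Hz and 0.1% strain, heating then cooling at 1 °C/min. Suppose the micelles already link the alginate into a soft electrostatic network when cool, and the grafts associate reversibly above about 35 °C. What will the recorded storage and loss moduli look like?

Your storage modulus responds to all the junctions that survive about one oscillation, while the loss modulus reflects those that relax, along with chain friction. Electrostatic links and associated grafts will therefore both contribute.

One concern is that the oscillation could break these weak junctions. At 0.1% strain, though, the strands are barely displaced, and associative polymer gels typically remain linear to strains of several percent. Yours would have to be at least ten times more fragile for damage to matter, which is unlikely.

Alginate itself could also supply some elasticity, because pH 3.5 is near its pKa and protonated segments can associate. Your micelle-free controls measure that contribution. If the micelles did nothing, the two sets of cool moduli would be similar, whereas the network you suppose should put the composite higher.

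I would expect G′ to sit above G″ from the start, as a soft gel, with both fairly flat or easing slightly on initial warming. From around 35 °C, G′ should climb as the grafts add junctions. G″ will probably rise less, so the loss tangent falls. You should therefore record a soft gel becoming a stiffer gel, with no sol-to-gel crossover, and can take the upturn in G′ as the transition. Cooling should return the moduli close to their starting values, perhaps with a few degrees of hysteresis. The controls should also stiffen on heating, showing a crossover only if they start out liquid-like.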